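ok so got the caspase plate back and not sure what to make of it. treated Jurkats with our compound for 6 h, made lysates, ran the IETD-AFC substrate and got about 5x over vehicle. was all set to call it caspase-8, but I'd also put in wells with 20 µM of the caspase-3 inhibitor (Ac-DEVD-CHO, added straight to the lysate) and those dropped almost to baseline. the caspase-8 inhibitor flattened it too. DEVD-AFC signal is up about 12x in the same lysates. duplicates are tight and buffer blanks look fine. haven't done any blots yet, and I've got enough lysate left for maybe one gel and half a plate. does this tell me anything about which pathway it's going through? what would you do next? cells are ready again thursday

It tells you that caspase-3-like activity is strongly on, but not which pathway started it. Your IETD signal is most likely caspase-3, which is abundant in apoptotic lysates and cuts that substrate too. The inhibitors can't settle it, because 20 µM DEVD-CHO also inhibits caspase-8, and IETD inhibitors hit caspase-3 at typical doses.

I'd spend the lysate on the gel. Load 20 to 30 µg per lane of vehicle and treated in two sets, and probe one for caspase-8 and the other for caspase-9, with a loading control. Intact caspase-8 alongside cleaved caspase-9 would favour the mitochondrial route. Expect both to be cut by 6 h, though, since downstream caspases process them. If any lysate remains, titrate DEVD-CHO from about 0.1 nM to 1 µM against both substrates. Matching curves in the low nanomolar range would point to one enzyme making both signals.

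On Thursday, collect at 0, 1, 2, 4 and 6 h for blots and DEVDase, and stain for annexin V. Include an activating anti-Fas antibody (CH11, about 100 ng/mL) and etoposide (25 to 50 µM) as receptor and mitochondrial controls. Add a compound arm pretreated for an hour with 20 to 50 µM z-VAD-fmk, and measure cytochrome c in the cytosol after digitonin extraction. Release that survives z-VAD suggests your compound reaches mitochondria without caspases, whereas blocked release suggests caspase-8 is upstream. Anti-Fas will show whether the block worked.

The cleanest answer would come from caspase-8-deficient (I9.2) or FADD-deficient (I2.1) Jurkats beside their A3 parent, so start asking around now. If they die just as well, the death receptor route isn't required. Bcl-2 overexpression is less helpful here, because Jurkats need mitochondrial amplification even for Fas killing. Freeze spare pellets at every time point so lysate doesn't limit you again.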